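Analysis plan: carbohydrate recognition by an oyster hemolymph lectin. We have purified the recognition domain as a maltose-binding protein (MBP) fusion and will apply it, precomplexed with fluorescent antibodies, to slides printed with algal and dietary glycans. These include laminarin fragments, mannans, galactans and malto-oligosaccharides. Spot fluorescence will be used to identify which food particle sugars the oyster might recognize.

Binding buffer will contain 10 mM maltotriose, and every wash will contain 1 mM, because MBP itself binds malto-oligosaccharides. Maltose at 10 mM, although about 10,000 times its Kd, can leave the tag on printed maltotriose and longer chains, mimicking lectin specificity. Maltotriose competes about sixfold more strongly.

Since these concentrations have not been optimized, we will run equimolar MBP with and without competitor. Hits must be positive in every replicate and negative with blocked MBP. Blank α-glucan spots will be scored as inconclusive, since maltotriose could also inhibit the lectin.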